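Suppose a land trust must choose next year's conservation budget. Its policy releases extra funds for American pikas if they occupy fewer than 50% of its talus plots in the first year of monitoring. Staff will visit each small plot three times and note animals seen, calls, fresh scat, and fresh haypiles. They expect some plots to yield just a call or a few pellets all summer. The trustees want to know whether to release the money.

The plots yielding just a call or a few pellets could decide this budget, because a standard occupancy model counts every one of them as certainly occupied.

**1. Why is the standard estimate an incomplete basis for the vote?**

It pools the signs and allows for overlooked pikas, but never for mistaken records. Giving each sign its own true and false detection probabilities lowers estimated initial pika occupancy by around a quarter. A hypothetical 60% would become roughly 45%, crossing the funding line with no change in the data. The lower figure is not known to be more accurate, since the model could be treating real sign on lightly used plots as error.

**2. How should staff produce the figures?**

They should drop old sign and enter a 0 or 1 for each sign, plot, and visit, grading each observation as they go. A workable scheme assumes that sightings, fresh mucus-bound scat, and fresh scat found with a fresh haypile are unambiguous, and treats the remaining evidence as ambiguous.

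Next they fit y_s ~ Bernoulli(z·p_s + (1−z)·f_s). Sign s is thus recorded with probability p_s on an occupied plot, where z = 1, and f_s on an empty one, where z = 0. Holding f_s at zero for unambiguous observations makes the other rates estimable. They then fit the model with every f_s at zero, and rerun the analysis with tighter grading and different priors to see whether either estimate crosses 50%.

**3. What should the trustees be told?**

They should receive both estimates and their intervals. If both are clearly below 50%, recommend releasing the funds, and if both are clearly above, recommend the ordinary budget. If they straddle the line, explain that the survey does not settle the matter, and ask the trustees to vote with both figures before them.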